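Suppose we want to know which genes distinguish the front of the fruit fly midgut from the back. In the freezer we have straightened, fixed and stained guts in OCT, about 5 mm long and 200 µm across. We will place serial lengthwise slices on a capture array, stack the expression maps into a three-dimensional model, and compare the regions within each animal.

That comparison is decided at the cryostat. If a gut froze sloping, one slice samples wall at one end and lumen at the other, which can mimic regional expression. Adjusting to the block face leaves that slope intact.

So first cut a flat platform of empty OCT on the chuck, and keep its orientation fixed. Free the cold gut from its old medium, settle all of it against the platform, and promptly freeze it under chilled OCT. Each slice now samples a similar depth throughout. Verify RNA quality on practice guts beforehand.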